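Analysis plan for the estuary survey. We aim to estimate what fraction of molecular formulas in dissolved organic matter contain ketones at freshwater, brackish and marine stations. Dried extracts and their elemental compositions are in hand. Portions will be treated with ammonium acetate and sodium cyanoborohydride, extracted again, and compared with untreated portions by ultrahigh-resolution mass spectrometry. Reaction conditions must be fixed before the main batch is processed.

Each water type will first receive 2/0.4, 10/2 and 50/10 ammonium/hydride equivalents per sample oxygen for 48 hours, alongside replicate reagent-free controls. We will adopt the dose that maximizes both nitrogen-containing signal share and extracted nitrogen. Defaulting to the largest dose risks losing about half the labeled signal, because excess reagent can suppress labeling. We expect an optimum near 10/2, although its generality is untested. Should conversion remain inadequate, we will hold that dose, extend the reaction to 168 hours, and report the accompanying loss of carbon.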